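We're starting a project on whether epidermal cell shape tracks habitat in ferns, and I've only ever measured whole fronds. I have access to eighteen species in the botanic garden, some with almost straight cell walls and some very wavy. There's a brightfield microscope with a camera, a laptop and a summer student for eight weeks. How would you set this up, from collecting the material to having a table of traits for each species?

I'd clear pieces of frond, photograph the epidermis and trace cells in Fiji. Spend week one testing this on your thinnest, toughest and hairiest species.

Aim for three to five separate plants per species, taking one mature frond each. Cut two 5 mm squares from a middle pinna, avoiding sori and main veins, and store them in 70% ethanol. Record each plant's accession and garden shade, and take native habitat from floras.

Clear in 5% sodium hydroxide for one to several days, wearing gloves and goggles. Rinse, bleach briefly, rinse again, stain with 0.1% safranin and mount in 50% glycerol. Nail varnish impressions are quicker if the surfaces are smooth and show the walls well.

Photograph three fields of the same surface per plant with the 10x or 20x objective, plus a stage micrometer. Trace 20 whole cells per plant from coded images, skipping those over veins or beside stomata. Record area, perimeter, aspect ratio, circularity and solidity, which falls as lobes deepen. Allow three weeks for imaging, three for tracing and one for analysis.

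Average by plant, then by species, reporting standard deviations and plant numbers. Before collecting, map habitats onto a published phylogeny and prioritise relatives from contrasting habitats, since shared ancestry can mimic a habitat effect.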